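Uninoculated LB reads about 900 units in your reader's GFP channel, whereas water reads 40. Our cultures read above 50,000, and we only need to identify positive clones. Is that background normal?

Yes, that's normal. LB contains flavins and other fluorescent compounds, largely from the yeast extract, that absorb blue light and emit in the same range as GFP. The units depend on the instrument and gain, but a reading around 20 times that of water is unremarkable.

Your background is under 2% of a 50,000 reading, so it won't interfere with identifying positives. Carry on screening directly in LB, with no need to wash the cells or change medium.

Use LB from the same batch as your blank, since its fluorescence varies with the lot and autoclaving, and keep the gain fixed between plates. If you have an empty-vector or untransformed culture, include a well as your negative, because it accounts for the cells' own fluorescence too. Clones reading several times higher than that well at roughly similar density are safe to call positive.

If you later need to measure weak expression, resuspending the cells in PBS or growing them in M9 will remove most of the medium's background.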